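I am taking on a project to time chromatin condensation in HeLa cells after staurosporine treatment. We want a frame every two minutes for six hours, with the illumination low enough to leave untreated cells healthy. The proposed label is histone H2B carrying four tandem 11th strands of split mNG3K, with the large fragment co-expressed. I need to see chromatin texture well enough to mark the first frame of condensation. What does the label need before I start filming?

The light budget assumes that four strands will be much brighter than one, but native mNG3K amplifies poorly. I could end up raising the illumination and stressing the cells I am timing.

Its relative mNG3A has the same weakness, gaining only about a third from four copies on H2B in HeLa, and there a redesign works. Every repeat loses its Asp-Met-Met tail, residues 14–16, and gains one or two aspartates, with phenylalanine 12 either retained or changed to tyrosine. Whether that would rescue mNG3K is an open question, and nothing ties this project to mNG3K.

I will therefore build the four mNG3A variants and the native strand as four-copy H2B fusions. Each well of a 24-well plate gets 100 ng of tag plasmid and 400 ng of mNG3A large-fragment plasmid, with a co-expressed red reference for normalization. I will examine strongly expressing, untreated cells closely, because aggregates could pass for condensed chromatin.

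The movies will use the brightest mNG3A variant that outperforms the native array and leaves healthy nuclei free of clumps.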